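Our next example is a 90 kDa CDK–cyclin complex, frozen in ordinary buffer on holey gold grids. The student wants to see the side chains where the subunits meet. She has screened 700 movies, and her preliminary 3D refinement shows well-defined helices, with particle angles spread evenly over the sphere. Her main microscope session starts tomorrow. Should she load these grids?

Yes, she should. Recall that small kinase–cyclin complexes get into trouble when most particles present one face, probably because it clings to the air–water interface. Missing views then smear the map, and it is worth refreezing with about 200 µM of a lysine-rich additive peptide. But look at her angles. They already cover the sphere, and she has established that in 3D, so an additive has nothing to correct. She should keep the grids she has, leave the stage untilted and collect as planned.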